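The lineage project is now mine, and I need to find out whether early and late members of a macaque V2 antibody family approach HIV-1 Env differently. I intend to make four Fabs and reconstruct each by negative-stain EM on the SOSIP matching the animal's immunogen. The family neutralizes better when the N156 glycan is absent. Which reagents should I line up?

I need intact complexes to compare angles, and the matching Env may not supply them. Some V2 Fabs that appear solely on protomers of one Env bind whole stabilized CH505.N156Q SOSIP trimers. This family's glycan preference makes that construct worth having before I label any member a trimer breaker.

Since N156 mutants can bind PGT145 badly and form more non-native particles, I will check binding before that column and verify trimers by EM before adding Fab. If any member gives only protomer complexes, I will image all four on CH505.N156Q.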